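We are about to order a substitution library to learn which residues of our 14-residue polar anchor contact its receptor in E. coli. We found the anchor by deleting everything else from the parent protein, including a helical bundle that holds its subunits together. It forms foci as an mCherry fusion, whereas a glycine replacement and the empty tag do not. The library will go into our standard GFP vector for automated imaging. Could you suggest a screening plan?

Before ordering anything, compare the unmutated anchor on monomeric and dimerizing versions of one GFP. mCherry may have replaced the deleted bundle through weak self-association, which your controls cannot detect. If so, moving to a monomeric vector could leave the entire library diffuse. How often mCherry does this is unknown.

Sequence your vector, then build superfolder GFP fusions with V206K for the monomer and, separately, V206A and N149Y for dimers. Hold the linker and tagged end constant. Include each free tag and the full-length parent on V206K. With intact proteins at similar concentrations, measure the fraction of fluorescent cells with foci in three cultures of about 100 scored cells each.

Let that result choose the vector. If the V206K anchor localizes, screen in it. If only the dimerizing fusions localize and the free tags are diffuse, confirm rescue by adding a leucine zipper to V206K, then screen in that deliberately paired format. Your hits will describe a dimerized anchor, and direct contacts will need a binding assay. If only mCherry works, postpone the order until you understand the tag dependence.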